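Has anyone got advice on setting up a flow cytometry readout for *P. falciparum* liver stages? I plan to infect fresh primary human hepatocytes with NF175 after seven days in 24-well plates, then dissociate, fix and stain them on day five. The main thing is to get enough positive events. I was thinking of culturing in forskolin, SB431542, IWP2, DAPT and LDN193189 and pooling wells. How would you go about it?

Sort out the medium before you spend cells on pooling. A cytometer can only count the parasites that the culture supports, and in week-old primary human hepatocytes your five-part mix does badly on falciparum schizont numbers as well as size. That surprises people, because three of the five are helpful when used individually.

For event counts, take serum-free Williams' E plus B27 and add 10 µM SB431542 only. DAPT at 5 µM is an alternative that increases size along with numbers. IWP2 is what you'd use for a size or maturation endpoint.

Dose from the day after seeding and change the medium daily. Drop the compound during the three-hour inoculation, which is done in medium with 10% heat-inactivated human serum, and resume B27 plus compound immediately afterward.

You might wonder about pairing SB431542 with DAPT, but that combination's performance isn't established. If you want it, image it beside the single compound on day five, with donor, parasite batch and solvent matched, and compare schizont size and number per well. For your first cytometry run, go with SB431542 alone.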